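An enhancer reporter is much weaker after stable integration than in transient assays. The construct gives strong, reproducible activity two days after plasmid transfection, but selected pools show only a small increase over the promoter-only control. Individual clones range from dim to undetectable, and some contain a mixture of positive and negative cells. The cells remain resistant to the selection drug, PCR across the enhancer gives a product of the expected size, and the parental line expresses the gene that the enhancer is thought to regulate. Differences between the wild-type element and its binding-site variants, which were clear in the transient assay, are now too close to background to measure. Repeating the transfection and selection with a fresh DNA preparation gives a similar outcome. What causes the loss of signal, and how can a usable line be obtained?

The likeliest cause is chromatin silencing at random integration sites, given the variation between and within clones. Drug resistance does not exclude this, because survival needs little marker expression. The best fix is single-copy integration at a tested locus, such as AAVS1 in human cells or Rosa26 in mouse. Use a recombinase landing pad so all variants share one position, omit the bacterial backbone, and flank the reporter with cHS4 insulators.

Three checks separate the possibilities:

- Treat pools and the promoter-only control for 24 hours with 50 to 100 nM trichostatin A, and separately for three days with about 1 µM decitabine. Preferential recovery of the enhancer reporter supports silencing, although failure does not exclude it.
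- Measure copy number and amplify the whole cassette, since enhancer PCR misses broken reporters and silencing-prone arrays. Single-copy integration addresses both.
- If an intact targeted copy stays weak, the fragment may be unable to open chromatin alone. Try a longer fragment covering the native accessible region, with the gene's own promoter.

For a quicker route, use insulated piggyBac pools, which average over many insertion sites. Establish a clear wild-type signal before rebuilding the variants, and avoid sorting for bright cells, which biases comparisons. If the signal remains too low, switch to NanoLuc or edit the sites in the endogenous enhancer.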